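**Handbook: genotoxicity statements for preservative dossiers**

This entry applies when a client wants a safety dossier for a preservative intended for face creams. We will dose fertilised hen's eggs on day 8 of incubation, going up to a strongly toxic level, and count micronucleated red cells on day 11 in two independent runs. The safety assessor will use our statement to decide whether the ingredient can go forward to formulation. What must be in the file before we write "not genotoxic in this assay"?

1. **Record the dose at which viability falls below 40%.** If it is under about 1 mg/egg and micronuclei have not increased, withhold the statement and continue below. The cutoff is approximate, but this check matters most. Toxicity proves exposure, yet the genotoxin benzo[a]pyrene tests negative on day 8 while being strongly toxic near 0.03 mg/egg.

2. **Repeat range-finding on day 9.** Step up from the day-8 limit to the highest dose leaving at least 40% of eggs viable. Day-9 eggs can take roughly ten times as much benzo[a]pyrene, and then respond clearly. The extra dose probably explains this, although embryo age or the shorter sampling interval could too.

3. **Dose once on day 9 and sample on day 11.** Include solvent controls and code the slides. Do not dose across days 8, 9 and 10, because that can add compound without improving detection.

4. **Verify the schedule in our eggs.** Its benefit has only unreplicated support, for benzo[a]pyrene and potassium dichromate in White Leghorns. Within one batch, give separate groups benzo[a]pyrene at its day-8 limit on day 8, that dose on day 9, and ten times that dose on day 9. Score coded day-11 slides against solvent controls.

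5. **Read that check before the preservative's result.** A response only at the high dose means that later dosing also needs more compound. Responses in both day-9 groups, with none from day 8, mean that timing itself matters. If day 9 yields only deaths or no response, calibrate locally before trusting a negative.

6. **Write the statement from both schedules.** Report any day-9 increase to the assessor, noting that the retest's general false-positive rate is unknown. For a preservative caught by step 1, write "not genotoxic in this assay" only when the verified day-9 retest is also negative.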